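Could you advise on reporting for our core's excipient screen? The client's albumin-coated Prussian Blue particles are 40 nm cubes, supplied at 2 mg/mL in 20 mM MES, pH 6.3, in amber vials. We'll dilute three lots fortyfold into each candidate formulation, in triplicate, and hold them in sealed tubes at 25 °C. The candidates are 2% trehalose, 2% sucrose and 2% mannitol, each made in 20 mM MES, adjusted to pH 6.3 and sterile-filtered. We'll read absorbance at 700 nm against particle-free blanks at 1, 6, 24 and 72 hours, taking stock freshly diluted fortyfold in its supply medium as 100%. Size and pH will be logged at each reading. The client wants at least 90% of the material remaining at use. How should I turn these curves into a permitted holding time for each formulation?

Absorbance at 700 nm should be a reasonable measure of intact Prussian Blue under these conditions. The main chemical risk is hydroxide attack on the lattice, but that chiefly matters at neutral pH and above, and your candidates match the mildly acidic supply buffer. Reduction to colourless Prussian White seems unlikely because none of the excipients is a reducing sugar, and none should bind iron strongly at pH 6.3.

Dilution could loosen the albumin coating and allow aggregation, which would distort absorbance through scattering or settling, but your size readings should reveal that. The blanks cover excipient background, and 2% solute should change the refractive index too little to matter. Freshly diluted stock is also a sound reference, since it exposes any immediate loss that normalising to the one-hour reading would hide.

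The larger risk is overreading the curves. Four time points cannot reliably establish a decay law, so an interpolated crossing between 24 and 72 hours would be uncertain. Pooling all nine tubes could also conceal a weak lot, because the triplicates only describe repeatability within each lot.

Run the screen as planned, and report percentage remaining for each lot and time, with a one-sided 95% lower confidence bound that includes uncertainty in the reference. Set each formulation's holding time as the latest tested time at which that bound is at least 90% for all three lots, with every earlier reading also passing and size and pH within the client's specification. A formulation that passes at 24 hours and fails at 72 gets 24 hours, while one that fails at one hour has no supported hold. If it passes throughout, report "72 hours at 25 °C and 50 µg/mL in sealed tubes, the longest period tested."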